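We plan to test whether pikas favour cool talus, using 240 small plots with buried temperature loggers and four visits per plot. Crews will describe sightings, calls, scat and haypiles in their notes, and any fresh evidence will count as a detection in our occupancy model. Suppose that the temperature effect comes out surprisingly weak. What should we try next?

Before adding covariates, look at how a plot joins your positive group: one uncertain observation in several tries is enough. Under a rule like that, ordinary cases leak in until they obscure the real ones. Crystallographers screening for bound molecules face this when mobile protein loops produce so many false signals that true binding is buried.

For you, a warm, deserted plot may retain pellets that pass for fresh, or lie within earshot of a cooler territory. Counting it as occupied raises overall occupancy and can flatten the temperature relationship. You might conclude that pikas tolerate heat well. The effect could really be weak, so treat this as something to test.

Return to the notes and split the records by sign. Without looking at temperatures, mark each as confirming or doubtful. Confident sightings and fresh pellets bound by mucus confirm presence, while other fresh pellets alone, lone haypiles and calls remain doubtful. Don't drop scat, which is much the easiest sign to find.

Now estimate a true and a false detection probability for every sign. Fix the false one at zero for confirming records, so that the model has known occupied plots to learn from. Compare the temperature coefficient with and without false detections allowed. If they were masking the relationship, it should strengthen when they are modelled.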